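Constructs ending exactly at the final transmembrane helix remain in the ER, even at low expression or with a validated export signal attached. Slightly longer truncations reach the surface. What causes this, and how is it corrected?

The likeliest cause is loss of the charged residues just beyond the helix. On the cytoplasmic side, lysines and arginines help set its orientation and position in the membrane. Without that flank, the last helix can insert or pack poorly, and ER quality control holds the protein. An export signal generally cannot override this, so a working signal can look inactive. Persistence at low expression argues against overload.

To correct it, keep about 5 to 15 native residues after the helix, including any basic cluster. Your shortest truncation that reaches the surface is the best starting point. Put any signals after that stretch. Keep tags small and, if possible, on the opposite terminus, since a bulky tag near the cut may itself change ER exit.

Two other causes are worth considering:

- The predicted boundary may be a few residues early, so the cut removes part of the helix or an adjoining segment needed for folding. Check a structure or AlphaFold model and cut beyond that element, keeping nearby aromatic residues and potential palmitoylation sites.
- The export signal may be too close to the membrane for COPII to reach. A flexible spacer of about ten residues should help if this is why it failed.

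To distinguish these, compare the flush construct with three extensions of equal length: the native flank, a neutral hydrophilic spacer, and that spacer with about three basic residues next to the helix. Rescue by both native and basic versions points to charge. Rescue by all three points to length, while rescue by the native version alone suggests a specific structure or signal. Adding the export signal to the neutral version tests accessibility. Test the basic version with and without the signal too, because ER exit may need both the anchor and the signal. Measure surface relative to total staining, plus Endo H resistance if the protein is glycosylated.

Take care not to create an ER retrieval signal. Lysines at the third and fourth or fifth positions from a cytoplasmic C terminus can act as one, as can exposed arginine clusters farther from the membrane.

If you need to remove all native tail sequence, use the artificial basic flank, with the export signal if needed. If only the native flank works, keep it and mutate suspected binding residues individually.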